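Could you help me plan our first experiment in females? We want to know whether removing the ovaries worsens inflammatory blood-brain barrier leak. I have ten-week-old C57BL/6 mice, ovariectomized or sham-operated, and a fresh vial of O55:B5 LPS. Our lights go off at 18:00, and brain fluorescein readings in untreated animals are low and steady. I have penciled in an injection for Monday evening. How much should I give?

Book Tuesday as well. Inject 2 mg/kg intraperitoneally at 19:00 on both days, then measure fluorescein uptake at 19:00 on Wednesday. A lone injection may have no workable dose, with scant leak at 3 mg/kg and deaths by 5 mg/kg. The smaller, repeated dose tends to give dependable leak while sparing the animals.

That advice comes from limited work in males, and other labs' experience varies. Try a few females from each surgical group first, with vehicle controls and humane endpoints, and proceed only if they survive and show clear leak.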